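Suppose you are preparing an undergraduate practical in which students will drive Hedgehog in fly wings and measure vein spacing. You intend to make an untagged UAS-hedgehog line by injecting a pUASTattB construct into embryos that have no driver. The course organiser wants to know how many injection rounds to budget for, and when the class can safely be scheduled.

A budget based on integration rate alone would assume that the insert cannot affect survival. A founder must survive, breed and transmit the transgene, so N embryos give about N × s × f founders, where s is survival to adulthood and f is the fraction of adults yielding transgenic offspring. If a construct kills the animals that carry it, s × f approaches zero and raising N buys almost nothing.

Several untagged Wnts in pUASTattB can do this without Gal4, despite cooling or dilution, though results for Wg vary by laboratory. Whether or not stray transcription is responsible, pJFRC81-Insulated-GGA at ZH-86Fb gives Wnt lines. Hedgehog is also potent, so it could share the problem and perhaps the remedy.

Injection itself lowers s, so isolating the insert's effect requires a harmless control with matching vector and site. Inject 200 to 300 embryos with each, and count larvae, pupae, adults and founders. Heavy excess death without founders calls for redesign.

Budget for that paired round in the insulated vector at ZH-86Fb, and set the class date once a line is stable and tested with and without Gal4.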